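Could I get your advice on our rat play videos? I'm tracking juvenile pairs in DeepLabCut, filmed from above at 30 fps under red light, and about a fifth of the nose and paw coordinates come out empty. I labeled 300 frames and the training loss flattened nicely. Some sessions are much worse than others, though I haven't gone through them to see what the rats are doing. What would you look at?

My best bet is occlusion during pinning and wrestling, when noses and paws disappear under a body. Watch twenty gaps from your worst sessions, since flat training loss says little about difficult poses.

If the parts are hidden, interpolate only gaps of a few frames and score play from the back and tail base. Paws may need a side camera.

If they're visible during contact, check the raw detections. Good detections point to animal assembly, so try tracking with just head and trunk points. Missing ones call for another 100 to 200 labeled contact frames. If gaps persist and the rats have distinct marks visible under red light, try a single-animal project with separate body parts for each rat. That skips assembly, but check for misplaced points.

If points also vanish on separated rats, look for blur or dim sessions. Add infrared light, provided your camera sees it, and shorten exposure to about 2 ms.

Failing that, use proximity to flag bouts for hand scoring.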